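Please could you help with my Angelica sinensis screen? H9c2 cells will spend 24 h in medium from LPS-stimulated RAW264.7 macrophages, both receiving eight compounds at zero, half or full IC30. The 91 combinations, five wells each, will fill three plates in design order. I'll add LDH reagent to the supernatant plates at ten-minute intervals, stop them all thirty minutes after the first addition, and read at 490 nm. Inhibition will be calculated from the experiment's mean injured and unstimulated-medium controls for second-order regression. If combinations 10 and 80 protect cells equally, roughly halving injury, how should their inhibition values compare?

It helps to follow an LDH molecule in the supernatant. It makes no colour while it waits, then drives formazan production from the moment reagent arrives until you add stop solution. On the first plate it works for thirty minutes, on the second for twenty and on the third for only ten. In design order, combination 10 is on the first plate and combination 80 on the third, so equal LDH gives roughly three times as much colour for combination 10 while the reaction remains linear.

Experiment-wide control means cannot cancel that. If the controls are spread evenly across plates, they represent about twenty minutes of development. As a rough illustration, take blank-corrected means of 1.0 for injured and 0.2 for unstimulated controls, so that halved injury should read 0.6. Combination 10 would instead read 0.9, giving about 13% inhibition, and combination 80 would read 0.3, giving about 88%.

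The enzyme also experiences ordinary handling differences, including an extra twenty minutes of waiting on the last plate. LDH is stable over that interval, and small temperature or evaporation differences should shift readings by perhaps a few to ten percent, far short of the threefold timing effect.

Combination 80 will therefore look much more protective than combination 10, although both should score about 50%. Because plate follows design order, the regression can turn that gap into false compound effects and interactions. Stop each plate thirty minutes after its own reagent addition, at 30, 40 and 50 minutes on the clock, and calculate inhibition from injured controls, unstimulated controls and blanks on that same plate. Spread each combination's wells across the plates too. Your 455 wells plus controls will need 384-well plates to fit on three, and if you use more 96-well plates instead, the same timing rule applies.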